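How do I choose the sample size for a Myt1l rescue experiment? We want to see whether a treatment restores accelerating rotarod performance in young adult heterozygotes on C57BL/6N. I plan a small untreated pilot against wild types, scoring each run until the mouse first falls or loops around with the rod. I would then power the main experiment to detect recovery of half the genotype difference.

A calculation from that pilot could suggest that there is nothing to rescue, or demand an enormous cohort. These heterozygotes fall sooner than wild types, but show no detectable difference at the first passive rotation, where your clock would stop.

Run the pilot to a fall or 300 seconds, noting the first full rotation and counting turns along the way. Mark runs without rotations and use their end time for both endpoints. Give three trials daily, at least an hour apart, for two days, as the gap is clearer on day two.

Compare both endpoints to locate the gap, then calculate from per-mouse fall latencies. For 80% power at a two-sided 5% level, you need roughly 16 × (SD/d)² mice per group, where SD is the between-mouse standard deviation and d is half the genotype gap.

Later falls after treatment would not by themselves show restored coordination, so allow for comparisons matched on sex and weight, plus grip and beam tests. Power the rescue on fall latency and retain all three measurements.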